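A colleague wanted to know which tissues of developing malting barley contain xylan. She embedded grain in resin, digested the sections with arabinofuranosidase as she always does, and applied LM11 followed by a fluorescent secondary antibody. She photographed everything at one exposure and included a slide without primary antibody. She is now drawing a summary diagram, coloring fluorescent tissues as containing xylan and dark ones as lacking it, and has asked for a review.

The diagram should wait until she has tried alkali. Arabinofuranosidase removes arabinose but leaves acetyl groups, which probably also obstruct LM11. In differentiated oat endosperm, three to four layers under the aleurone stay nearly blank with this enzyme yet label strongly after NaOH. That evidence is qualitative, so she needs to test barley herself.

She should swell neighboring sections in 2 M urea for 30 minutes, rinse well in PBS, and divide them among NaOH, enzyme and buffer alone. For NaOH, she can pilot 0.1 M for 30–60 minutes at room temperature, settling on the gentlest conditions at which signal levels off without section damage. After washing to neutrality, she should block for 30 minutes in 1% BSA in PBS and apply LM11 for at least an hour at room temperature, then overnight at 4 °C.

Her fixed exposure is right for comparing each tissue across treatments. She should draw the diagram from the NaOH slides, once she has confirmed that xylanase digestion and antibody preincubation with wheat arabinoxylan each eliminate their signal.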